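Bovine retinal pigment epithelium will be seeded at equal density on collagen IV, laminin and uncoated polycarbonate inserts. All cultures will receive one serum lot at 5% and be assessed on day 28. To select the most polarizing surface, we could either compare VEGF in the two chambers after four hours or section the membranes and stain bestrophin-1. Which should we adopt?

Serum variation would be the usual concern, but one lot at one concentration removes it. More important is that the first option samples across the very layer you are varying. Whatever that layer absorbs or delays can be mistaken for something the cells never sent.

Here, coatings might lower basal VEGF recovery and hand uncoated inserts a false victory. Polarized porcine cells can give flat or reversed four-hour ratios on coatings, for reasons still unconfirmed. In bovine cells this is a possibility to check, so adopt the second option:

1. Fix in 4% paraformaldehyde for 30 minutes, cryoprotect, and cut 10 µm frozen cross-sections.
2. Stain bestrophin-1 and nuclei, then divide basolateral intensity per area by apical intensity per area.
3. Keep any VEGF data as support. A flat ratio alongside an index above one would indicate the same discrepancy in your cells.
4. Rank surfaces by mean bestrophin-1 index across donors.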